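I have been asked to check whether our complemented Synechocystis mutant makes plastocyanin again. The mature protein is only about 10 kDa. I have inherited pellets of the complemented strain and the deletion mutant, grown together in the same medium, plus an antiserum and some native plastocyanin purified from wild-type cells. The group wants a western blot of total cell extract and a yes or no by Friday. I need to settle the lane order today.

A band's position depends on the rest of the sample as well as on the protein. CfaB, a small fimbrial subunit, can run higher in E. coli lysate than when purified. That knowledge comes from one gel system and the responsible component is unknown, so I must check what cyanobacterial extract does. If I insisted on a match to clean plastocyanin, I might call a successful complementation a failure.

My reference will therefore be purified plastocyanin added to deletion extract ahead of the sample buffer, at about the intensity I expect from the complemented cells. The native preparation suits this because it is mature and untagged.

The first gel will carry pure protein, spiked deletion extract, complemented extract and deletion extract alone, with equal cell equivalents in the last three. Lanes one and two will reveal any displacement, and repeats will set my tolerance. I will answer yes if lane three matches lane two and lane four is blank there. If I am unsure, I will spike the complemented extract itself and look for one stronger band, since a persistent doublet would suggest different forms.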